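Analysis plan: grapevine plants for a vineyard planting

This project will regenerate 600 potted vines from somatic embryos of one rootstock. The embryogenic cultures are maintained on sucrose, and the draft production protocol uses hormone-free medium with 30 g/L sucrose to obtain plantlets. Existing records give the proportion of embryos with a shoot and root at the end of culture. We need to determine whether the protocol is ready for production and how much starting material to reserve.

Rationale. Existing records cannot establish readiness, because a plantlet may have a root and still be too weak for soil. In black pepper, converting embryos on glucose instead of sucrose gives much stronger taproots and can roughly double the final number of plants. The evidence is narrow, and some species do better on sucrose or maltose, so we will choose the grapevine conversion sugar by testing it.

Design. Counted embryos of similar stage will be assigned at random to 30 g/L sucrose or 30 g/L glucose as the sole sugar, with at least three vessels each. Salts, pH, lighting and medium changes will match. Multiplication will continue unchanged, since each stage may need a different sugar.

Measurements. At the end of conversion, we will count plantlets and grade taproot thickness, branching and glassiness. Plants will retain their vessel labels through identical potting and hardening, after which we will count survivors. Any extra rooting passage will be recorded. If its use differs between groups, conclusions will apply to the whole routes.

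Primary outcome. For each vessel, we will calculate yield as (plantlets/embryos) × (survivors/plantlets). We will report the mean and spread for each sugar, treating the vessel as the replicate. Root grades will help explain any losses.

Decision. We will adopt the sugar with the higher yield, even if its conversion rate is lower. If the difference is small relative to variation among vessels, we will repeat the comparison. The number of embryos to reserve will be 600 divided by the chosen yield, rounded up.

Limits. At 30 g/L, glucose is about 167 mM and sucrose about 88 mM, so separating sugar identity from osmotic effects would require equimolar controls. Survival in a growth room may overstate greenhouse survival, which we will check before full production.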